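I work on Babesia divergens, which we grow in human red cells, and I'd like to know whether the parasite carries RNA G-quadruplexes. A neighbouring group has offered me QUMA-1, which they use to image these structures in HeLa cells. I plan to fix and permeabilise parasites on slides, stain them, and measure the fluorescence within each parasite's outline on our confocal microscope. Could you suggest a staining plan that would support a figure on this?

Prepare three slides from one batch, and treat one with DNase, one with RNase and one with buffer alone before staining. QUMA-1 is RNA-selective in human cells, but in fixed Plasmodium falciparum much of its signal looks nuclear and is DNase-sensitive, so whole-parasite brightness overstates the RNA signal. That evidence is limited and qualitative, and whether Babesia behaves similarly isn't established. These slides will test your preparation.

Digest for 1 h at 37°C, using 0.12 U/µl DNase on the first and 5 U RNase A with 20 U RNase T1 on the second. Incubate the buffer slide alongside them. Give all three PBS washes, three of 5 min each, with 1 µM QUMA-1 and 2 µg/ml DAPI in the last, then rinse in RNase-free water. Image matching stages at identical settings, using DAPI to confirm that the DNase worked.

Digestion can identify RNA but cannot prove its structure. Build your figure from all three slides, and label only the signal that RNase removes and DNase spares as candidate RNA quadruplexes.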